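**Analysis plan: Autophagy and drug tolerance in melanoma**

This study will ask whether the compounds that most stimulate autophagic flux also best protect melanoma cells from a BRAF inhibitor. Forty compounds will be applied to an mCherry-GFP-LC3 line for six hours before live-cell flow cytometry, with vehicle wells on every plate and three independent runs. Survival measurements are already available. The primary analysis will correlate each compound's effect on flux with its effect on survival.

Survival will be related to two separate predictors, because mCherry can decline nearly as much as GFP by six hours and their ratio could make active compounds look inert.

A line expressing mCherry-GFP without LC3 will receive all treatments. Within each channel, R will equal the LC3 line's treated/vehicle median intensity divided by the control line's equivalent. The predictors will be autolysosome formation, 1 − R(GFP), and degradation, 1 − R(mCherry).

Because evidence across laboratories is inconsistent, a pilot starvation time course will test whether our cells show early, bafilomycin-sensitive loss of both colours.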